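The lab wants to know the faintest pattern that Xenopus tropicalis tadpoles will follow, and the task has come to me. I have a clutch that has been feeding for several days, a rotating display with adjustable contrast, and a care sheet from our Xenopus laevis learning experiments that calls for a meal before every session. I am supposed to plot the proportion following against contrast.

Every point on that curve will be the share of animals I can score times the share of those that follow. Resting animals would pull the curve down and make vision seem worse than it is, and omitting them would leave me with noisy points.

That makes me wary of the care sheet. Its meal is there because hungry tadpoles fail at avoidance learning. For pattern following, laevis are kept off food for about 24 hours, since full ones often stop swimming.

I cannot assume the same of tropicalis. Even in laevis the interval is a rule of thumb, and my animals live in warmer water and may get hungry sooner. I will move a few into clean medium for up to 24 hours, checking their condition and counting swimmers along the way beside fed siblings.

If fasting leaves them healthy and mostly swimming, I will use one fixed interval for every contrast, test in food-free dishes, and feed immediately afterward. I will also record the number of motionless animals at each point.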